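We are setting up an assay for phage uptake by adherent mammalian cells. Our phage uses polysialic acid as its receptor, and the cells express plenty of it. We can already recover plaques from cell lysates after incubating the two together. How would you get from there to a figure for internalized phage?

First compete off the surface phage, since it makes plaques too. Acid may spoil the cells without dislodging it all, and proteases destroy only part of it. Soak the monolayer in medium plus 1 mg/mL soluble polysialic acid for five minutes at 37 °C, and repeat twice with fresh solution. With its binding sites occupied, the phage comes away in five PBS washes. Your figure is the lysate titer minus that of equally treated cells left unlysed. If that background isn't small by comparison, add rounds before relying on the result.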